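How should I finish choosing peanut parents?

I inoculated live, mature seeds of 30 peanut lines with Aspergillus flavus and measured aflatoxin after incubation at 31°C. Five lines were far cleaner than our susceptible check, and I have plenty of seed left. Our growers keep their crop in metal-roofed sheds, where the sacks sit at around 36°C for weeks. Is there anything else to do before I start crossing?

Best answer: Retest all five at shed temperature. A temperature that suits the fungus seems like the hardest test, but a living seed's defences also respond to heat. Maize that resists at 31°C can become as contaminated as susceptible maize at 35°C, where the fungus still makes plenty of aflatoxin. That evidence is narrow and may not carry over to peanut, so check it directly.

1. Run intact, viable seeds of the finalists and of resistant and susceptible checks at 31°C and 36°C concurrently. This step matters most.
2. Keep everything else equal, using a local isolate and at least three replicates in each of two runs. A maize setup is 10 g per flask at 25% moisture, with gas-permeable stoppers, for five days. For peanut, keep your established moisture level.
3. Include killed seeds at both temperatures. If heat raises toxin only in living seeds, suspect failing resistance. If even killed seeds have little toxin, suspect a suppressed fungus. Autoclaving can also damage surface barriers, so this does not isolate the embryo's role.
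4. Measure both spores and toxin, since neither reliably predicts the other.
5. Confirm that the checks separate at 31°C. Keep the hot run even if they converge there, because that may be a real loss of resistance.
6. Analyse log-transformed values for line, temperature and their interaction, comparing lines within each temperature. Take each line's higher mean toxin level and favour the lines for which it is lowest. If all fail when hot, look for more germplasm.
7. Test finalists separately with a shallow cut over the embryo, since damaged seeds may rank differently.

Cross the lines that hold up at both temperatures. You will still need field trials to judge their resistance before harvest.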